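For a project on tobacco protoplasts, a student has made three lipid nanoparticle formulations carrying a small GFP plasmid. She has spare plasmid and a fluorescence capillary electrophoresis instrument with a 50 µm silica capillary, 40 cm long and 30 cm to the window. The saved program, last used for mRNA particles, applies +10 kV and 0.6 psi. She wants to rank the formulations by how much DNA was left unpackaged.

**1. Will the saved program give a trustworthy ranking?**

No. It separates free mRNA from particles, but free plasmid travels with DNA-loaded particles, which also stain and have a similar mobility at pH 8. Assigning the merged peak to free DNA exaggerates the amount, while assigning it to particles makes packaging look perfect.

**2. How should she run her samples?**

The essential change is to suppress electroosmotic flow and reverse the polarity.

1. Rinse for one minute with a dynamic neutral coating solution in place of NaOH.
2. Fill with 25 mM Tris, pH 8.0, containing SYBR Green at 1:10,000.
3. Stain the intact sample by adding 10% by volume of 1:100 dye.
4. Inject for 10 seconds at 1 psi.
5. Run at −10 kV with 0.6 psi forward pressure, exciting at 488 nm and detecting at 520 nm.

Free plasmid should appear at about 2–3 minutes, comfortably ahead of particles at 4–7.5 minutes. If they crowd together, she should adjust the voltage-to-pressure ratio. A magnitude of 15–25 kV/psi is only a first guess, because that range comes from normal polarity.

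**3. How does she turn the early peak into a defensible percentage?**

First, she spikes intact particles with plasmid and checks that this peak grows proportionally. Next, she treats separate aliquots with 10–50% propanol for ten minutes at room temperature before staining, choosing a level where transfer of signal into the early peak plateaus. She avoids Triton because its micelles might associate with DNA or disturb staining.

Packaged DNA fluoresces weakly, to an extent that depends on formulation, so raw area shares could misrank her samples. She reads intact and disrupted aliquots against matrix-matched plasmid standards, corrects for dilution, and calculates 100 × free concentration / total concentration.

Support for the method is narrow, so she should check recovery, linearity and detection limits. Her free fraction may also include DNA–lipid complexes outside the particles.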